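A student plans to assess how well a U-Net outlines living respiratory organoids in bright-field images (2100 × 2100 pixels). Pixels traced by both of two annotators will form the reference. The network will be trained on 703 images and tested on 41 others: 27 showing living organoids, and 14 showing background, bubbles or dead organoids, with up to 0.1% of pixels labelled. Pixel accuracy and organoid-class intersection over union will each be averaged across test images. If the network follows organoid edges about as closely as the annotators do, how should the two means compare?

I'll follow an organoid pixel to the final score. First it must be traced by both annotators, so disputed rims become background. That shrinks the reference slightly, costing a good network a little overlap on sizeable organoids.

Next it enters an image's score. Accuracy counts all 4.41 million pixels, including easy background. Intersection over union discards correctly identified background, keeping only pixels that the reference or network calls organoid.

What remains in the 14 nearly empty images? At most about 4,400 reference pixels remain, and perhaps none. Missing those specks, or marking a bubble, can give almost zero overlap while accuracy stays near 100%. If both masks are empty, I get zero divided by zero, which software may score as zero, score as one or skip.

Finally, averaging gives those images 34% of the weight. If the 27 organoid images score roughly 0.85 and the others near zero, the mean is only 0.56.

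So I expect mean accuracy in the high nineties and a much lower mean overlap, roughly 0.55–0.7, despite good outlining, unless many empty images earn a one. I'd report overlap for the 27 separately, alongside annotator agreement, give false-positive area for the 14, and state how empty masks are handled.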